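A pigment biologist would naturally assume that an extract which leaves pigmentation genes unchanged is inactive. But pigment cells cultured alone lack their neighbours' hormone signals. An extract that amplifies those signals reveals itself only when a little hormone is supplied.

Likewise, a fungal protein that suppresses plant immunity seems inert when paired only with the immune receptor. Add the trigger that makes the receptor kill cells, and the suppressor reduces death. Both modifiers need something to modify.

**Exercise**

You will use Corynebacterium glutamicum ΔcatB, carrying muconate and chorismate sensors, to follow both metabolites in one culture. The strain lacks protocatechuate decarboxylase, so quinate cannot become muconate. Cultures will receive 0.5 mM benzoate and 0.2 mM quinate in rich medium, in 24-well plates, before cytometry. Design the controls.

**Solution**

Two inputs will share a cell, and testing them singly cannot expose one that alters the other's effect. Benzoate corresponds to the hormone or trigger, and quinate to the modifier. The analogies leave the direction open, but here it is known to be upward, so you could mistake extra brightness for extra product.

Quinate gives no muconate signal alone, yet even 0.1 mM enhances the benzoate response, possibly through regulation or a metabolic benefit. Run replicates with nothing, benzoate (A), quinate (B) and both. From mean fluorescence calculate E = (F_AB − F_B)/(F_A − F_none), expecting a value above 1. For independence from quinate, delete qsuB, which sends its carbon to protocatechuate, then repeat all four conditions and recalibrate both sensors.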